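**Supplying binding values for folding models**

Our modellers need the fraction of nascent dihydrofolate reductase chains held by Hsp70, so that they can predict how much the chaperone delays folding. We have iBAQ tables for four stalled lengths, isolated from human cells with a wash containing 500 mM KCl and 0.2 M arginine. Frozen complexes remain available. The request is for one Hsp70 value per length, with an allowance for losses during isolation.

Withhold the values until you know what Hsp70 is attached to. This wash can strip off the 40S and may create chaperone sites on the remaining subunit. Scaling up for losses would then magnify background and predict an unsupported folding delay.

1. Divide every iBAQ value by the large-subunit average. The chain should be near one. Scarce 40S proteins and recovered eIF6, which binds free 60S, reveal an uncovered interface.
2. Plot Hsp70 and eIF6 against length. Chain binding usually changes with folding, whereas shared ribosomal sites give a flat line.
3. Crosslink the frozen material and search the spectra against the chain, all ribosomal proteins and accompanying factors. This step matters most because it identifies Hsp70's partner.
4. Verify that the chain crosslinks to something, such as uL29, since missing Hsp70 links are otherwise uninformative.
5. Release values, labelled as binding that survived washing, if they vary with length and Hsp70 contacts the chain. Flat values with only ribosomal contacts are probable background.

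Never enter background as zero engagement. The model would instead need gentler isolations or in-cell measurements.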